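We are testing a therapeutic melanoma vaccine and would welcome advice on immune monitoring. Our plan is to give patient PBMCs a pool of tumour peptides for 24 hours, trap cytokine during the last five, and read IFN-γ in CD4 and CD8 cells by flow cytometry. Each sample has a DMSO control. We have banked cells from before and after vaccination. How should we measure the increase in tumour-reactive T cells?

IFN-γ released by a few peptide-specific T cells can, within a day, induce production in a larger number of MAIT, γδ and NK cells. A successful vaccine could therefore raise both the real signal and this secondary one, exaggerating the increase. DMSO subtraction cannot remove activation that requires a peptide response, and CD69 marks both groups.

I would cut the incubation to about eight hours for every visit. If you must keep 24, include TCRγδ, Vα7.2 and CD161 in the stain. Take living, single CD3+ lymphocytes, set aside γδ cells and Vα7.2+CD161-high MAIT cells, and define CD4 and CD8 populations from the rest. Express IFN-γ+ counts as percentages of those cleaned populations. Subtract the equivalently gated DMSO result at each visit, then subtract baseline from the post-vaccination value.

This behaviour is known from spike peptides, and tumour peptides may provoke less of it. Before committing the bank, try both durations on a few responders and identify which lineages make the IFN-γ at each time.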